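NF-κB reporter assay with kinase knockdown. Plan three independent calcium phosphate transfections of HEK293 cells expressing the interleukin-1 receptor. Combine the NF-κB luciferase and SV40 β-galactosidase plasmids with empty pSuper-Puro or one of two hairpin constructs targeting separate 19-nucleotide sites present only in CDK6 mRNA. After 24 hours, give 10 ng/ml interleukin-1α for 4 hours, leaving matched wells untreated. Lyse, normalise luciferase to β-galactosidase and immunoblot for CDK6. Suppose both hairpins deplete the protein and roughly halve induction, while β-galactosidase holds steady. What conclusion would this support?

The main question is whether the lower induction comes from losing CDK6 or from something else the hairpins do. CDK4 is the obvious candidate because it is a close homologue. However, hairpins recognise RNA sequence, and both of your sites are present only in CDK6. Partial matches can cause some repression, but two separate sequences would each have to suppress CDK4, or another relevant gene, enough to give the same halving. That is much less likely than their shared, confirmed effect on CDK6. You could reprobe the blot for CDK4, but the interpretation doesn't depend on it.

I also considered whether hairpin expression or CDK6 loss could simply make the cells less able to express a reporter, since empty pSuper-Puro makes no hairpin. That would need to be a roughly twofold effect, and it should show up in β-galactosidase, which holds steady. Comparing stimulated with matched untreated wells also cancels most differences in transfection and cell number. A substantial indirect effect through cell-cycle arrest is unlikely after only 28 hours, particularly in HEK293 cells, where adenoviral E1A largely bypasses the need for CDK4 and CDK6 to inactivate Rb. Just confirm in the raw values that the smaller induction reflects less stimulated luciferase rather than a raised baseline.

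Your result would support the conclusion that CDK6 is needed for full interleukin-1α-induced, NF-κB-dependent transcription in these cells, acting as a positive contributor whose depletion cuts the reporter response by about half. The remaining response could reflect residual CDK6 or CDK6-independent signalling. The experiment does not show where in the pathway CDK6 acts, whether its kinase activity is required, or whether endogenous target genes behave the same way. Rescue with hairpin-resistant wild-type and kinase-dead CDK6, together with measurement of a transcript such as IL8, would be the natural way to extend it.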